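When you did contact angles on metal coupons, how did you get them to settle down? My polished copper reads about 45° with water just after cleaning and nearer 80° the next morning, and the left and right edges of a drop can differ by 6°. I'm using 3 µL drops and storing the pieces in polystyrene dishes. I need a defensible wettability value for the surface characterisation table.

Freshly cleaned copper won't hold a steady angle in air, so the usual solution is to measure at a fixed time after cleaning. A rise from 45° to 80° overnight is normal, mainly from adsorbed airborne hydrocarbons along with oxide growth. Polystyrene dishes can add to the contamination.

1. Standardise the preparation. Use the same final polish, sonicate for five minutes each in acetone and isopropanol, rinse with ultrapure water and blow dry with nitrogen. Stagger the cleaning so every coupon is measured at the same age, say 15 minutes.
2. Store coupons in clean, covered glass dishes and handle them with tweezers. This slows the drift but won't stop it.
3. Keep the 3 µL drops, deposit them gently on a fresh spot each time, and read at a fixed delay, such as 10 seconds. Record temperature and humidity.
4. Track down the asymmetry by rotating the coupon 180° and placing a new drop. If the higher angle stays on the same side of the image, check levelling, lighting and the baseline. If it follows the coupon or varies randomly, suspect pinning on scratches or patchy contamination, and improve the final polish or cleaning. Average both edges, and set any rejection rule beforehand.
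5. Measure five drops on each of at least three independently prepared coupons, and report the mean and standard deviation of the coupon means.

For the table, use the surface state that matches your experiments. If coupons are used the day after cleaning, the value near 80° is the relevant one. I'd list both fresh and 24 hour values, with the cleaning, storage, drop volume and fitting method in a footnote.

If the edges still differ by more than about 3°, add advancing and receding angles, measured by slowly growing and shrinking a drop with the needle in it. The advancing angle is usually more reproducible, and the gap between them shows how strongly the surface pins the drop.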